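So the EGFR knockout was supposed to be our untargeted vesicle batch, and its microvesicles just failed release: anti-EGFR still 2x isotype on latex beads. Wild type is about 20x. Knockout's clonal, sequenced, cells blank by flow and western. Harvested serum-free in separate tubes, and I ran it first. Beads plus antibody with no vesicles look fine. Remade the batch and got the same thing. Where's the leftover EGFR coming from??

Most likely there isn't any EGFR. Antibodies can stick to microvesicles that lack their target, and with a validated knockout, I'd bet your anti-EGFR simply does so more than the isotype. Isotypes differ in stickiness and dye loading, and your vesicle-free control can't reveal binding to vesicle material. The right baseline is the same antibody on identically processed EGFR-negative vesicles.

Since the knockout is itself under test, prepare vesicles the same way from one or preferably several EGFR-negative lines, such as CHO, and stain at equal loading. Also preincubate knockout and wild-type beads with a 20 to 50-fold excess of the same clone unlabelled, then stain. If wild type collapses while the knockout stays near 2x, alongside CHO, it's background. Spin and titrate the antibody, match the isotype concentration, and add more blocking protein and a wash. If the background still limits sensitivity, change clone or fluorophore.

If the knockout signal does compete away, consider cross-reactivity or, less likely, a residual EGFR product enriched in vesicles. Try a second extracellular epitope and blot concentrated vesicles against a wild-type dilution series. Signal with only the original antibody suggests cross-reactivity, whereas confirmed EGFR would justify another knockout clone.

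Assuming it's background, the isotype-based release criterion needs changing, and a third batch won't help. Set a documented limit from independent EGFR-negative preps stained with the same anti-EGFR, such as their mean plus three standard deviations, and spike in 1, 5 and 10% wild-type vesicles to establish what you can detect. Then retest both existing batches, reporting a pass as no specific EGFR staining detected at that sensitivity.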